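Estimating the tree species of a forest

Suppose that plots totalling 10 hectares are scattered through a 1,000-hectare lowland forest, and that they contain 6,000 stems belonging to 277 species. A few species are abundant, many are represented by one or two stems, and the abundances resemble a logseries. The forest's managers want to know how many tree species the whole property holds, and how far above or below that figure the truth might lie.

The choice of variance largely decides whether the interval is of any use. Fisher's 1943 formula is the familiar one, but when 1% of a diverse region is sampled, the true standard error is about three to five times what it gives. Its nominal 95% intervals miss more often than they hit, even if the logseries is exact. The area-based variance restores about 95% coverage under the model, for regions 100 to 50,000 times the sampled area.

1. Record the species count s = 277, stem count n = 6,000, sampled area a = 10 and forest area A = 1,000.
2. Solve s = α ln(1 + n/α) numerically. Here α ≈ 60.
3. Set ω = aα/n, which is about 0.1 hectare.
4. Estimate richness as S = α ln(1 + A/ω) ≈ 553.
5. Find U = S − s ≈ 276, x = a/(a + ω) ≈ 0.990 and X = A/(A + ω) ≈ 1.000.
6. Calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 624. The standard error is about 25, whereas Fisher's variance, near its ceiling of α ln 2, would give only about 6.4.
7. Simulate about 1,000 samples from the fitted model and refit each. If the estimates spread more widely than your standard error implies, use the simulated interval. Chao1, ACE and the first-order jackknife are unsuitable benchmarks, because they run about a third to a half low under these conditions.
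8. Assess local fit with a chi-squared or discrete-adjusted Kolmogorov-Smirnov test.

A pass does not exclude model error, which lies outside the interval. Lognormal abundances can raise the estimate by about 60%, and geometric ones can double it. Coverage is also not established for large extrapolations in real or spatially clumped forests.

Unless the simulation calls for wider limits, report S ± 1.96√Var(S), conditional on a forest-wide logseries. That is 553 species, with an interval of about 504 to 602.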